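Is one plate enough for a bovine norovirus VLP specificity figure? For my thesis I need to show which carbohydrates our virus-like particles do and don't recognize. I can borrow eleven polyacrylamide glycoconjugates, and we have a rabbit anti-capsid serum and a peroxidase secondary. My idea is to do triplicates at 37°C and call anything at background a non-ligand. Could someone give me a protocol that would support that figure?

That plate can identify binders, but its blanks won't establish non-ligands. Canine norovirus C33 particles can bind Lewis b on human serum albumin (HSA) yet read negative with it on polyacrylamide (PAA). In a few experiments, they also bind H types 2 and 3 weakly at 4°C while negative at 37°C. For a bovine strain, don't assume that the carriers are interchangeable or that HSA will be the better one.

1. Get each glycan on both carriers wherever available. This is the main change to your plan, and it doubles the reagents to recover an occasional missed ligand.

2. Start by coating high-binding plates with 1 μg of conjugate per well in 100 mM carbonate, pH 9.6, overnight at 37°C in a humid box.

3. Block with 5% milk in PBS/0.05% Tween 20. Add particles at 10 μg/ml, then your rabbit serum, then the secondary, all in blocker. Give blocking and each incubation 1 hour at 37°C, with three PBS/Tween washes between steps.

4. Develop with TMB, stop with 1 N phosphoric acid and read at 450 nm.

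5. Where the carriers disagree, look at unrelated glycans on the positive carrier. Blank wells there exclude binding to the carrier alone, so count the hit and name the conjugate.

6. Repeat negatives with incubations at 4°C, since cooling often stabilizes weak interactions. Label any new hit with its temperature, because the 37°C negative may still be correct.

7. Cross-check on natural glycans, using phenotyped saliva coated at 1:1,000 or glycosyltransferase-transfected cells against empty-vector controls. These carry mixtures, so they corroborate a pattern without identifying the exact ligand.

Draw your figure with a column for each carrier and temperature, and caption the glycans that stay blank throughout as "no binding detected with HSA or PAA conjugates at 37°C or 4°C".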